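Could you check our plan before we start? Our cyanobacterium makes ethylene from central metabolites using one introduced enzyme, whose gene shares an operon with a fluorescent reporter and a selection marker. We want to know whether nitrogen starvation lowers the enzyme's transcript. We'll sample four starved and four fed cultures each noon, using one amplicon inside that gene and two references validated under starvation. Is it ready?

Drifting references would be the usual objection, but yours are validated for this stress.

A lone amplicon in a multigene transcript does make me pause. Adjacent genes can move in different directions during starvation, possibly because transcription or decay varies along the RNA. With a long biosynthetic cluster, one gene can therefore give a false picture of the remaining enzymes.

For that error to arise, though, the conclusion must extend to genes you haven't measured. Your conversion takes one enzyme, your question concerns its transcript, and your amplicon lies within its gene. Whatever the reporter and selection marker do, you are measuring the thing you asked about.

Go ahead as written. Normalize to the mean of the two references, compare starved with fed cultures on each day, and report that transcript's fold change with its confidence interval.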